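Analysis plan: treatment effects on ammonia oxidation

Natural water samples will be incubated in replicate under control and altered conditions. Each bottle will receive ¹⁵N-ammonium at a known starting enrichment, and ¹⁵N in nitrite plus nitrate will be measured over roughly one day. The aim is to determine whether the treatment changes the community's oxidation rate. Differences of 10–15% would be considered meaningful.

Enrichment is known only at the start, although these communities continually regenerate unlabeled ammonium. Unequal dilution of the label could therefore create a 10–15% difference, even with precise replicates and linear accumulation.

We will accordingly measure ammonium's ¹⁵N fraction at each sampling and calculate oxidation as the ¹⁵N accumulation rate divided by that fraction's time average. Where this is impractical, every treatment will include parallel ¹⁵NO₂⁻ isotope dilution bottles, whose estimates are independent of ammonium labeling. Inhibition will be reported only if it persists under either approach.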